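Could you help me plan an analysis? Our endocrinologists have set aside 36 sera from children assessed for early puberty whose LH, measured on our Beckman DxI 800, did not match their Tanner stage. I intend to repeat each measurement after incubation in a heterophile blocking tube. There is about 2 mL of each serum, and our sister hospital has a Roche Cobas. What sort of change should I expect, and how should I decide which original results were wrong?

Expect little change in most sera and an erratic upward tail. Perhaps a quarter could double or more, with a few rising as much as fortyfold, because the tubes can generate false LH signal on Beckman. Large falls should be uncommon. The evidence is limited, so check your own tube product as follows.

1. Assay every serum, treated and untreated, at both hospitals. Include several interference-free controls. This matters most, because Roche should stay stable when the tube is responsible.
2. Plot treated/untreated ratios on a logarithmic axis. Give the median, range, and fractions doubled or halved. Add a Wilcoxon signed-rank test, remembering that nonsignificance can conceal huge individual errors.
3. Flag changes exceeding 2.8 times your replicate coefficient of variation.
4. Establish the normal Beckman-to-Roche offset from untreated pairs.
5. Read a drop into agreement with Roche as likely interference. Read a Beckman-only increase as likely artifact, and never release it as the true LH.

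Keep investigating any untreated discrepancy, and ask Beckman about blockers for interference against goat antibodies or alkaline phosphatase.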